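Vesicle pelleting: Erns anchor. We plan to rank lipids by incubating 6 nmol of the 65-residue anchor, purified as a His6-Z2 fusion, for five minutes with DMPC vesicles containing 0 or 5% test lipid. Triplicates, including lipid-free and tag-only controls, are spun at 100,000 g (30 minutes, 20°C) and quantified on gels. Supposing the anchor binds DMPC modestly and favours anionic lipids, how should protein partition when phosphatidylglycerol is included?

Including phosphatidylglycerol should shift protein from the supernatant into the pellet. DMPC alone should give a modest pellet band with most of the fusion still soluble, while 5% phosphatidylglycerol should give a stronger pellet band and a correspondingly weaker supernatant band. The size of the shift depends on the lipid concentration and the strength of the preference.

The anchor forms an amphipathic helix at the membrane surface. Phosphatidylglycerol adds negative charge that attracts its basic residues, so more protein is bound when the vesicles sediment. Free fusion protein is far too small to pellet appreciably in 30 minutes at 100,000 g.

Aggregated protein would also sediment and could resemble binding, but the lipid-free control measures that background, and the tag-only control measures any contribution from His6-Z2. Both should remain largely in the supernatant. Express binding as pellet divided by pellet plus supernatant, subtract the lipid-free value, and compare the triplicate means. Phosphatidylglycerol should rank above DMPC alone.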